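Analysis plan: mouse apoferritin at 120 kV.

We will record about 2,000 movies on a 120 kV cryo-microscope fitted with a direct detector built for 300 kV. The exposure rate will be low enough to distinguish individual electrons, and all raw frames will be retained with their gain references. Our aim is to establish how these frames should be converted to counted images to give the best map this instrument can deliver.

Counting will depend on event size. Large events carry weak outlying charge, probably backscatter, that displaces their centroids. Their brightest pixel is a better position, and retaining their whole footprint should be better again because it suppresses high-frequency noise.

1. We will threshold gain-corrected frames and label connected pixels as events.
2. Each event size will be reconstructed with equal counts and identical particles and alignments. The size at which half-map Fourier shell correlation (FSC) worsens sharply will define a large event, provisionally five pixels or more.
3. Small events will go to their sub-pixel centroids. A large event of N pixels will add 1/N to each of them.
4. Because this ranking rests on one detector model, we will also reconstruct the large events using centroids and brightest pixels.
5. With all events and fixed alignments, we will calculate SNR = 2FSC/(1 − FSC) and plot its ratio to plain centroid counting against frequency.
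6. We will then reprocess from motion correction, since cleaner images also align better.

We expect a gain of a tenth of an ångström or so before realignment. Chromatic aberration may still limit resolution.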